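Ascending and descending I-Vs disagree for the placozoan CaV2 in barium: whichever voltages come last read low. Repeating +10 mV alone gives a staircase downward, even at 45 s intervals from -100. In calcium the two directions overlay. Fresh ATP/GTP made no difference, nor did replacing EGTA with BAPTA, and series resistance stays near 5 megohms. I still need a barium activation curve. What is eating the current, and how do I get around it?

This channel has a use-dependent decay in barium, of unknown mechanism, which strong hyperpolarization prevents. Step to -200 mV for 50 ms immediately before every test step, in both ions, with 30 s between sweeps. Watch the leak, and check that repeated +10 mV responses hold steady.

1. Stabilize in calcium, then wash in barium without pulsing, with P/N off.
2. Cover about -50 to +80 mV, with steps just long enough to peak (try 200 ms).
3. Convert to conductance and fit a Boltzmann. Ascending and descending curves should now overlay.
4. If they don't, use about eight shuffled voltages, bracket each with brief +10 mV references and divide by their mean. Failing that, use one ramp per cell at about 1 mV/ms, validated against steps in calcium, or pool one test/reference pair per cell, alternating their order.

If decay persists, try fresh barium through a clean line once to exclude a blocker. If another carrier is acceptable, test strontium.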